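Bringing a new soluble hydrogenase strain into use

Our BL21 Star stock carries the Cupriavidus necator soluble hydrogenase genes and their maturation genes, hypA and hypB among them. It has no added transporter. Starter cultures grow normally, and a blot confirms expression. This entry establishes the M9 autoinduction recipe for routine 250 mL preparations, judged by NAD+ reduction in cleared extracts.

The presence of HypA and HypB means that 1 µM nickel should suffice, even though BL21's poor uptake makes a large dose tempting.

1. Prepare three flasks at each of 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. Reports conflict, so our strain needs its own check.
2. Keep the high doses, but expect flat or falling activity at 25–100 µM. Optima differ inexplicably, and the regulatory hydrogenase under IPTG can improve up to 100 µM even with a transporter.
3. Grow at 22–25°C for 36–40 hours. Maturation is slow, but late harvests risk subunit loss.
4. Record density, then lyse under argon with 50 mM succinate to protect activity.
5. Assay under H2 with 5 µM NADH to remove the lag. Choose the lowest dose giving top specific activity, typically around 2–3 U/mg.
6. For further gains, introduce HoxN1 and repeat the series. Additional nickel cannot match this permease, though it partly rescues strains without HypA and HypB.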